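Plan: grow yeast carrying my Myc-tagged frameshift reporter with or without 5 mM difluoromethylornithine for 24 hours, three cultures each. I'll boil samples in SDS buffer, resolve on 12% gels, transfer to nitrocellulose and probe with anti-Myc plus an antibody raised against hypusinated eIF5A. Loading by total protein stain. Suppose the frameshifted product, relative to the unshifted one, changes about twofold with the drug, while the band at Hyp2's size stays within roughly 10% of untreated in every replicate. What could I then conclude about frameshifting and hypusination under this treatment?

If the conclusion that frameshifting changed while hypusination held steady proved wrong, the likeliest hidden step would be antibody recognition. An antibody that also bound unmodified Hyp2 would give a constant band as hypusine fell, and neither replicates nor the protein stain would expose it. However, hiding a large loss within 10% would require nearly equal binding to both forms, whereas anti-hypusine antibodies generally discriminate well against unmodified lysine. Their more usual cross-reaction, with deoxyhypusine, matters little here because difluoromethylornithine restricts spermidine supply upstream of both modification steps.

A saturated signal could also conceal a decline, since Hyp2 is abundant and the loading will suit the reporter. This is readily avoided by checking that a lysate dilution series gives proportional signals.

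A steady band is also biologically reasonable. The drug usually depletes yeast polyamines only partly, and hypusination can continue on a small fraction of the normal spermidine supply. Free polyamines can therefore fall enough to affect frameshifting before the hypusinated pool shrinks.

The supported conclusion is that the drug changes the reporter's apparent frameshifting about twofold without an appreciable change in hypusinated Hyp2 per total protein at 24 hours, given a modification-specific antibody used in its linear range. Unmodified recombinant Hyp2 would confirm specificity if it is undocumented. Bulk loss of hypusinated eIF5A is then an unlikely explanation, and an effect of lowered polyamines is the likeliest one. This would not show that hypusine is dispensable for frameshifting, or establish the fraction of Hyp2 modified.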